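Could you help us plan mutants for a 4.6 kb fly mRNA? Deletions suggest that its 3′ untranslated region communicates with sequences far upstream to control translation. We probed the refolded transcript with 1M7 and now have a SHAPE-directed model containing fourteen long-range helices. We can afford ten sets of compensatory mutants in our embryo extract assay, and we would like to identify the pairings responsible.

Look beyond those fourteen. Your reactivities reflect the main refolded form, so the model can omit contacts that arise briefly or require extract proteins. Extra sampling and slight parameter adjustments may not reveal them.

Fold the entire mRNA without SHAPE too, allowing any pairing distance in both runs. Test roughly four helices common to both predictions and three unique to each, choosing by pairing probability within each group. Do not mark down the unrestrained candidates for reactive strands or competing local hairpins. This allocation is unvalidated, so let compensatory rescue judge each candidate.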